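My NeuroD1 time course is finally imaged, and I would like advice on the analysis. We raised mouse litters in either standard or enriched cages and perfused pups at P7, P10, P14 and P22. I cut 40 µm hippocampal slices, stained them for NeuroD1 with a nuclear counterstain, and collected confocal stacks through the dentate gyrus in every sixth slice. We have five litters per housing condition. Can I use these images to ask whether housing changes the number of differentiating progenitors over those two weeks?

Images like yours arise when progenitors in a living dentate gyrus turn on NeuroD1 as they differentiate, and fixation captures the cells that contain the protein at that moment. Each time point is a snapshot of an animal at that age.

There is a similar-looking time course in which NeuroD1 cannot be trusted. When postnatal slices spend two weeks in culture, their total NeuroD1 mRNA can sit close to its initial value while granule cell output falls by around 90%. For untreated cultures, one would follow DCX and Hes5 from the day of cutting. Your tissue spent those weeks inside the mouse and was perfused before slicing, and you are scoring individual cells. NeuroD1 is a sound marker for that job, so proceed in the standard way.

1. Code the files so that whoever counts does not know the housing condition.

2. Outline the same dentate compartments in every animal. Decide beforehand how to treat the hilus, where young pups still have many progenitors.

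3. Set one rule for a positive nucleus, using the counterstain and a control without primary antibody to judge background.

4. Count with an optical disector at systematically spaced sites with a random start, so that each nucleus is counted only once.

5. Estimate the total for each dentate gyrus. Multiply your count by 6, then divide by the fraction of area sampled and by the fraction of section thickness sampled. Totals are preferable to densities because the structure grows over this period.

6. Average littermates of the same age, and model housing, age and their interaction with litter as a random effect. Housing was assigned to whole litters, so they are your independent units.

Report the housing difference at each age with its confidence interval, and describe it as a difference in NeuroD1-positive differentiating cells.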